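**Study guide: Acceptance rules**

Criteria drawn from typical specimens can systematically turn away real but atypical ones.

Immunologists collect B cells with mutated antibody genes by requiring a marker called GL7. One mutated population lacks it, probably having lost it during maturation. Reading GL7 alongside a maturation reporter recovers those cells without admitting everything else.

Electrophysiologists identify proton currents partly by the voltage at which they reverse. In tiny tumour-derived immune cells, leak shifts that reading, so enforcing it would probably discard many sound recordings. Responses to pH and a blocker provide other evidence. In each case, one failed criterion need not disqualify the candidate.

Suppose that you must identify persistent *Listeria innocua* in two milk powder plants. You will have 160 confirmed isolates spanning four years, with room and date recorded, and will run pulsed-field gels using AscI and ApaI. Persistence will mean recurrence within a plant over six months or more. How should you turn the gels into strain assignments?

| Part | B cells | Currents | *Listeria* |
|---|---|---|---|
| Tempting requirement | GL7 | Standard reversal | ApaI pattern |
| Class at risk | Maturing cells | Tiny currents | Untypeable clones |
| Other evidence | Reporter | pH response | AscI pattern |

Demanding complete profiles could thus understate persistence. The analogy cannot tell you which enzyme fails, but in *L. innocua* it is known that whole clones, including major residents, can lack ApaI patterns while typing well with AscI.

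Cluster all acceptable AscI patterns using Dice similarity, UPGMA and 1.5% tolerance. Repeat an ApaI failure once from a fresh plug, alongside an ApaI-cuttable control. If the control and that plug's AscI digest work, record a second failure as "ApaI non-typeable". Define each pulsotype by AscI plus the ApaI pattern or that status. Because shared failure doesn't prove identity, sequence representatives from different plants and dates.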